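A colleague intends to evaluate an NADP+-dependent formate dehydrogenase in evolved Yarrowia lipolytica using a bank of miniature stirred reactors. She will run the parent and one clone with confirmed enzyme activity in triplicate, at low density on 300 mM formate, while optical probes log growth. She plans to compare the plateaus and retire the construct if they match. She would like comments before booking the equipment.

The main change I recommend is to run each strain both with and without an antioxidant. Under these conditions, oxidative stress keeps this enzyme from improving growth, so matching plateaus are expected however precise the probes are. With protection, the engineered strain reaches around double the final optical density (OD), while the parent gains nothing. Her rule would retire a working construct.

She should expand to at least three independent clones and keep the replication. Half the vessels get medium with 10 mg/L butylated hydroxytoluene (BHT), made by vortexing in 1 mL per liter of a 10 g/L acetone stock. The rest get 1 mL per liter of acetone.

For each medium, she should calculate clone OD over parent OD. Evidence of a concealed benefit requires both a ratio above one in BHT and an increase over the acetone ratio that exceeds vessel-to-vessel variation. Proportional gains in both strains indicate only general relief.

She should also sample each group for reactive oxygen species (ROS), because the response to increased NADPH is inconsistent across labs. The assay is 20 µM dichlorofluorescin diacetate for 30 minutes, read at 485/535 nm and divided by OD. Cultures on glycerol plus formate will serve if material is short. A higher signal would not identify its cause.

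Should BHT fail both to improve the clones' growth and to push their ROS clearly under the untreated parent's, another protection is needed, such as 10 µM menadione for six hours in preculture. Should ROS drop that low with no lead over the protected parent, she should turn to enzyme flux, ATP supply and assimilation.

A lead that appears only with protection means the construct stays. She should then overexpress the superoxide dismutase SOD3 or the glutathione reductase GSR1 beside it, repeat the ROS assay on that strain, and verify the gain as dry weight per formate consumed.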